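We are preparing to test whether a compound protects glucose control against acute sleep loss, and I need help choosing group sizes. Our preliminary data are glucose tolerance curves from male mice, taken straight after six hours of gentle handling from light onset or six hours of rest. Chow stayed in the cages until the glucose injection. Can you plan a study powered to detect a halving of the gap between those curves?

Establish that the gap survives feeding controls before using it in a power calculation. Mice kept awake may eat twice their usual amount, and recent meals can create an apparent glucose tolerance effect. They may instead eat normally and lose about 5% of their weight. Experience is mixed between laboratories, so find out what yours do.

1. Measure chow consumed in both groups, subtracting spillage. Weigh each mouse at testing time on two baseline days and after treatment, and calculate change from its own mean.
2. If handling increases eating, match intake or take food from both groups for the six hours. Continue weighing, as even heavy eaters can be in deficit.
3. If weight drops, go beyond pair-feeding. Compare fed sleepers, fed deprived mice and fasted sleepers, all with water. Adjust the fast to match the loss, and verify sleep. Consider supplemented deprived mice with controls on that diet.
4. Test at one circadian time without refeeding, and measure corticosterone to assess stress.

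Size the drug study on the difference that remains. If none does, reconsider the model first.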